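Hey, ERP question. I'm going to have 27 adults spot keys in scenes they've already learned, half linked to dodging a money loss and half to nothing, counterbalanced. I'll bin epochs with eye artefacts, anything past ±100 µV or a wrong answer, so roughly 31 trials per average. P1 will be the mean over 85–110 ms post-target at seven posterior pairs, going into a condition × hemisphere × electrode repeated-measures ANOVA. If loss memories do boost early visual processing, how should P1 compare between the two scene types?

The comparison depends on whether anything besides loss history differs between the two averages. P1 is sensitive to luminance and contrast, and much of it will be driven by the scene itself. However, counterbalancing places each scene in both conditions across participants, so these contributions should cancel in the group difference.

Rejection might cancel less neatly, since better accuracy in loss scenes would leave more trials in those averages. That would matter for peak amplitude, which noise inflates. A mean over a fixed 85–110 ms window has no such bias, so a modest imbalance in trial numbers mainly changes precision.

A single extreme voltage also deserves sizing up. Even an epoch sitting at 100 µV throughout the window would shift a 31-trial average by about 3 µV, and the mean of 27 people by about 0.12 µV. Realistic survivors would contribute much less. An outlying participant-level value at one electrode, say 10 µV too high, would shift the group mean across 14 electrodes by only about 0.03 µV. Against a plausible attention effect of roughly 0.5–1 µV, neither is likely to create or reverse the result. A participant who was extreme across all sites would matter more, but would be obvious in the individual differences and would usually weaken the test by inflating its variance.

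If loss memories boost early visual processing, P1 should therefore be larger, meaning more positive, for loss-avoidance scenes than for neutral scenes, probably by a fraction of a microvolt to about one microvolt. This should appear as a main effect of condition. With hemisphere coded relative to the key, a spatially selective boost may also give a condition × hemisphere interaction, most plausibly with greater enhancement contralaterally, but that interaction is not required to support the prediction.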